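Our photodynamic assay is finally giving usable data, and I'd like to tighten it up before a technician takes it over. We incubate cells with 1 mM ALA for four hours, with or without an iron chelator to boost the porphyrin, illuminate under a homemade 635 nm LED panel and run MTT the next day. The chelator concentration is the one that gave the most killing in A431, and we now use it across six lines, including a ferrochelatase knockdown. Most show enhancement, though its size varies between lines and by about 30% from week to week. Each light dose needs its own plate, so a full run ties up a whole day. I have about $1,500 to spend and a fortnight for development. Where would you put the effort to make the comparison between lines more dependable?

I'd spend most of the fortnight measuring protoporphyrin IX (PpIX) and retitrating the chelator in each line. The A431 optimum may not transfer, and killing alone confounds porphyrin accumulation with photosensitivity. A smaller boost in the knockdown is expected, since chelation acts on the same step.

In week one, test five chelator concentrations from a quarter to four times your current dose, plus zero. Read PpIX at four hours in cells and medium (about 405 nm excitation, 635 nm emission), normalized to cell number. Choose each line's lowest concentration that reaches the plateau without dark toxicity.

Put about $800 toward a basic power meter, fan, timer and fixed plate holder, and the rest toward black-walled plates and one serum lot. Map the warmed-up panel and use only positions within 10% of the mean. A sliding opaque mask then gives you several doses and a dark control on one plate, with empty columns between them.

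In week two, run three independent light dose curves, always including A431, and express enhancement as the ratio of half-killing doses without and with chelator. Check one run with crystal violet, since PpIX damages mitochondria and MTT may overstate killing.

For the technician, fix confluence, ALA timing and room lighting, and specify fresh ALA in serum-free medium, because serum draws PpIX out of cells.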